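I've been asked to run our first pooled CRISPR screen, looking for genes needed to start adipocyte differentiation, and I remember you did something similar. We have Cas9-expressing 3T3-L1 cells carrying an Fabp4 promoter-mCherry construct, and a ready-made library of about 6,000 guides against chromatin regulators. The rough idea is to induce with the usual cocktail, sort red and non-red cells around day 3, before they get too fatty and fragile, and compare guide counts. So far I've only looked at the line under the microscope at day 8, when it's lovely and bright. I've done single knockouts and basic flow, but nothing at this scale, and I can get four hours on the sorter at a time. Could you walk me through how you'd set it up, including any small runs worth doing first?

I'd first check that mCherry separates cells at day 3, since Fabp4 rises fairly late and day 8 brightness won't tell you. A promoter reporter can also trail the protein, leaving differentiating cells in the non-red gate and diluting your hits. Yours may not, so run flow on days 2 to 6 with uninduced controls and an intracellular FABP4 co-stain, and check Fabp4 mRNA in sorted fractions. Take the earliest day when nearly all red cells have FABP4 and few dim cells do, even if that's day 4 or 5. If the cells are too fragile by then, fix earlier and sort on the antibody. Then rehearse with Pparg and non-targeting guides to confirm editing, a reporter shift and your sorting speed.

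Titre the virus, then infect about 12 million cells so that 25 to 30% are transduced, giving at least 500 cells per guide. Select, and allow 7 to 10 days for editing, keeping cells subconfluent and carrying at least 3 million. Grow to confluence, wait two days, save a reference pellet and induce. Aim for three independent infections, sorted separately.

Collect the brightest and dimmest 20% of live singlets, ideally 3 million each, using a 100 µm nozzle and DNase in the buffer. At 3,000 events per second, 20 to 25 million events takes a little over two hours, so book one replicate per slot. Fixing cells helps if timing or fragility becomes limiting, provided you test DNA recovery.

Amplify guides from all the recovered DNA, sequence to about 500 reads per guide and analyse with MAGeCK. Use the reference to flag growth defects, and validate hits individually by lipid staining and endogenous Fabp4, because chromatin regulators can affect the transgene itself.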